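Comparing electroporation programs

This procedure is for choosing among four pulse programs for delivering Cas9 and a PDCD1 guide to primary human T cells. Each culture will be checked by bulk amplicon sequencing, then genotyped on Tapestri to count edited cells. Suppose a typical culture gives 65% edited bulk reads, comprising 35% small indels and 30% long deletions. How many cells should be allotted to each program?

Bulk rates come from PCR on pooled DNA, and Tapestri rates from PCR in droplets, with separate primers and software. At a PDCD1 cut site yielding many long deletions in these cells, Tapestri's edited-allele rate is substantially the lower, and deletions longer than some 40 bp are less common. Allotting cells from 65% could leave every arm short.

1. Cost each arm provisionally from its bulk small-indel frequency, here 35%. This uncalibrated value gives no credit for long deletions, so it may call for surplus cells.
2. Before the full comparison, sequence one edited culture in replicate by both methods. The gap is known for one guide and amplicon design, so yours needs its own check.
3. Plot both indel-length distributions as shares of all alleles. Scaling to edited alleles alone would make small indels look inflated wherever long deletions are scarce.
4. Look for a single-cell drop confined to long deletions and greater than replicate spread, which identifies an affected target. Do not reject a program merely for a low Tapestri rate before checking this.
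5. Fix the allotment using bulk rates if the distributions agree, and the single-cell pilot rate if the target is affected.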